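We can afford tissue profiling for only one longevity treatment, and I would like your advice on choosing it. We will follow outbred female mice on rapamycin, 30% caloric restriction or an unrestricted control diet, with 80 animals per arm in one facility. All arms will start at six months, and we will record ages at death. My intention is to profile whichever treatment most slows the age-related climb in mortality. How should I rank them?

Rank them on survival benefit and on how practical the follow-up will be. Ranking on the Gompertz slope would stake your profiling budget on a feature that may not return in the animals you profile.

For both treatments, the division of benefit between slope and baseline hazard can change sharply between cohorts of genetically diverse females given different chow, housing and feeding schedules. Caloric restriction begun early can even steepen the fitted slope while roughly halving overall hazard, so your rule could discard a very effective treatment. Strong significance in one cohort does not protect you.

1. Plot Kaplan–Meier curves from six months and estimate each treatment's Cox hazard ratio against controls. Compare the treatments directly as well. If they are hard to separate, let feasibility decide.
2. For a secondary description, fit ln h(t) = ln a + bt in each arm, with time zero at six months.
3. I would check those lines against log hazards in age bands. Repeat the fit with entry postponed until 5% have died, and in a separate run censor survivors once 95% have died.
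4. If the fit is poor or those changes alter your conclusion about slope, show the curves with age-specific hazard ratios. Otherwise, tabulate a and b with intervals. Surviving these checks is not replication.
5. Include a survival group and fresh controls in the follow-up, again starting at six months and recording the husbandry.
6. For both b and ln a, estimate how much the treatment effect differs between the two cohorts, with an interval. A treatment-by-cohort interaction does this, whereas setting two P values side by side does not. Reserve an aging-rate label for a split that recurs, and attach the conditions to it.

Choose the treatment with the best-supported, practically useful survival gain, and frame the profiling as a search for how it extends life.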